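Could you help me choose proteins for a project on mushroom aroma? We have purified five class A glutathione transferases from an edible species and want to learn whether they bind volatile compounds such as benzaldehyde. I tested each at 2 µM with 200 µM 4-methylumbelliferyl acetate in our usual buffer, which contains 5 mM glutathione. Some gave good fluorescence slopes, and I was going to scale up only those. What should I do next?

Keep all five for now, because your buffer may be hiding useful proteins. Glutathione boosts ester cleavage by some fungal class A isoforms, yet others show their slow activity only in its absence. Run hour-long reactions with and without it, giving each condition a separate no-enzyme blank. Retain any protein whose initial slope clearly beats either matching blank. Next, titrate your aroma compounds into glutathione-free reactions and read binding from the inhibition, checking product standards for quenching. Your species may differ from the few studied, so verify weak activity against a mock purification.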